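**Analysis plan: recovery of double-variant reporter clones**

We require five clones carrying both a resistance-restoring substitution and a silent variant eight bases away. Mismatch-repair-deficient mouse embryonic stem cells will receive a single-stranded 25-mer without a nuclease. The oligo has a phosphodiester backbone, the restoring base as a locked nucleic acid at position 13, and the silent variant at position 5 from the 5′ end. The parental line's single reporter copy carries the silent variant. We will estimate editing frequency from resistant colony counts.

We first considered whether resistant colonies could lack the silent variant. That problem arises when an oligo must deliver a new base in its 5′ arm, which is usually removed after annealing, apparently by an endonuclease. Such a design calls for three phosphorothioate linkages immediately 3′ of the outer change.

Here the parental reporter already contains the variant, so position 5 matches the genome. Whether that nucleotide comes from the oligo or is copied from the template, the outcome is identical. Only position 13 introduces a change, and we will use the oligo as designed.

Editing frequency will be calculated as resistant colonies divided by viable cells plated, after subtracting the frequency in mock-transfected cultures. We will report each independent transfection, together with the mean and its confidence interval. Provided that background is negligible, we will pick five colonies and a few spares, confirm the locus by routine sequencing, and bank five verified clones. No allowance for loss of the silent variant is needed.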